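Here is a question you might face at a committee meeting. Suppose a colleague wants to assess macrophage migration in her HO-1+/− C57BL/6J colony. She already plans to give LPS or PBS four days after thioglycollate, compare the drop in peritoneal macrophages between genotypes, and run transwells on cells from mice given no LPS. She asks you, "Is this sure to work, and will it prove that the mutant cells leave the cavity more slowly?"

Tell her that the design does reveal the difference in this line, but that it won't prove slower exit.

Think about what these animals do. Left alone until day 4, heterozygotes hold about as many peritoneal macrophages as wild types, so a simple count would reassure her falsely. Give LPS, and within four hours the wild-type count drops substantially while the heterozygous count shows no clear drop. Put the cells on a porous membrane, and fewer heterozygous macrophages get across, with or without a chemoattractant. With adequate group sizes, that is what she should expect.

Now for the procedure. She injects 1 mL of 4% thioglycollate into the peritoneum. On the fourth day, half the mice of each genotype get 1.25 µg LPS in 250 µL by that route, and the rest get PBS. She waits four hours, lavages, and counts the F4/80-positive cells. Then she tests one genotype's drop against the other's. A star over the wild-type bars and none over the mutant bars is not that test.

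Next comes the transwell, and she does it even if the counts disappoint her. She can elicit cells with 3 mL of 3% thioglycollate, keeping them away from LPS. She puts 100,000 live macrophages in serum-free medium with 0.5% BSA on top of 5 µm pores, with either 10 ng/mL MCP-1 or no attractant below. Eighteen hours later, she counts the cells on the bottom surface.

Why can't she claim slower exit? It is a likely explanation, but a macrophage can also vanish from a lavage by adhering or dying. Heterozygous cells that respond weakly to LPS could give her the same counts. The transwell shows a motility defect with no LPS involved, which is why she needs it.

So approve her plan. Have her claim reduced motility from the transwell, report the smaller drop as measured, and put emigration in the discussion as the probable reason.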